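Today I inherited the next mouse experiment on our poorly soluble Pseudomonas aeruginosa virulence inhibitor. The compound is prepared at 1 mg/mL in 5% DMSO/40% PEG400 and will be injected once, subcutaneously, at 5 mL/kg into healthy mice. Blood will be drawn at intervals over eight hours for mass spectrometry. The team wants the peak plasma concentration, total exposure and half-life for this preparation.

This solvent would worry me in an efficacy experiment, where it can inhibit Pseudomonas, lower organ counts and inflammation, and hide a benefit even with matched controls. These mice are uninfected, however, and I am measuring only drug concentrations. There is no disease for it to suppress, so I will keep the formulation. I will give the planned 5 mg/kg, quantify samples against standards in blank plasma, and report the observed peak, the trapezoidal area under the curve, and the half-life as 0.693 divided by the terminal elimination rate constant.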